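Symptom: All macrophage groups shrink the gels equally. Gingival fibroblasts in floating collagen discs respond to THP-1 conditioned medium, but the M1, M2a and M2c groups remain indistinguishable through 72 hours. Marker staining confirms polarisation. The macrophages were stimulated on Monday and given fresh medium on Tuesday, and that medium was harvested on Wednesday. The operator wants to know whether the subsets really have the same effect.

Tuesday's discarded medium probably held most of the M1 TNF-α, IL-1β and IL-18. Wednesday's harvest can therefore hide real differences.

To fix this, repeat the culture and quantify the cytokines in Tuesday's medium. Because it also contains stimulants that alter compaction, prepare a stimulant-free copy for each subset from recombinant factors at the measured concentrations. Verify that each copy, supplemented with stimulants aged for a day without cells, shrinks discs like the original. If it fails, revisit the components and doses. If it passes, compare the subsets using the unsupplemented copies.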